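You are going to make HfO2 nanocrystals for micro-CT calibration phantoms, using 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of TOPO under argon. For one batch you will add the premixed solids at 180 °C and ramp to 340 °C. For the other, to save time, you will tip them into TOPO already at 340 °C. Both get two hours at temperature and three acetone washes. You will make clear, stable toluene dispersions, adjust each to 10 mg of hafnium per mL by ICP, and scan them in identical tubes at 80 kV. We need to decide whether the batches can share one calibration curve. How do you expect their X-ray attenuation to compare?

The two additions will probably give different particles. Tipping solids into TOPO at 340 °C changes how quickly they dissolve and nucleate, so size, shape and yield could all shift. At 80 kV, though, attenuation depends on which atoms lie in the beam and how many there are. Crystal form and particle size hardly enter, and clear, stable dispersions argue against settling during a scan.

TOPO is the solvent, but it also coats the particles, along with acidic phosphorus compounds formed on heating. Smaller crystals would carry more, and three acetone washes won't remove it all. Even a few extra milligrams of ligand per mL, however, would be mostly carbon and hydrogen displacing similar toluene, with only a few tenths of a milligram of phosphorus. Gram for gram, phosphorus attenuates roughly a tenth as much as hafnium here, so that barely registers.

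The chloride can leave chlorine on the surface, but the same argument applies. Both precursors may also bring zirconium, which absorbs more strongly, yet it should be a minor impurity shared by both batches. Residual acetone is too similar to toluene to matter in traces.

Hot addition could flash off alcohol or lose some precursor as vapour. That makes the addition more hazardous and may lower the yield, but adjusting to measured hafnium cancels the loss. Identical tubes and equal hafnium loading should likewise give equal beam hardening.

That leaves the ICP preparation. Hafnia dissolves reluctantly, so if coarser crystals digested less completely, you would underestimate that batch's hafnium and make it too concentrated. This would be an assay error, and an avoidable one.

I expect the batches to attenuate the same within your ICP and scanner precision, probably a few percent, and I would use one calibration curve. My only precaution is to digest both completely with a fluoride-containing method in the same ICP run. I am very confident of this forecast.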